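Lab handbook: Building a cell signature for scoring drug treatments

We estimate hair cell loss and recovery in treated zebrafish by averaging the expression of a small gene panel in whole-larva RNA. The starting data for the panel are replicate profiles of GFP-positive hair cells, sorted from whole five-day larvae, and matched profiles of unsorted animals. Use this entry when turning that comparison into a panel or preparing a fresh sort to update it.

A panel copied from the top of the enrichment table could report a drug's effect on the pancreas as hair cell loss. Co-sorted digestive cells can pass GFP-versus-PE gating and microscopy, and their enzymes can outrank real markers and stress genes alike. This does not always happen, but steps 3 to 5 are mandatory. Steps 1 and 2 rest on reasoning alone, so check their effect in a pilot.

1. Pass reporter-negative siblings through the collection gate. Divide their positive rate by the transgenic rate to estimate how much of the sort is autofluorescent. Tighten the gate if that share matters.
2. Inspect transgenic viscera for faint GFP, which negative siblings cannot reveal. Measure chymotrypsinogen, elastase and trypsin in pilot material by qPCR. If they are enriched, cut away the viscera or sort on two labels.
3. Record the source tissue of every leading gene. Withhold blocks from other organs and any genes tracking them across replicates. The reason is that an exclusive gene's enrichment is approximately (s·x + b)/(r·x + b), where s and r are its cell type's sorted and reference RNA fractions, x is its expression there, and b is background. A minor contaminant's most abundant products reach nearly s/r, while modest target transcripts shrink towards one. Replication cannot remove a contaminant that recurs.
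4. Mark the ranks of established hair-cell-restricted genes and recruit candidates down to them, since good ones may lie beyond the first hundred. Do not record widely expressed genes as absent because their ratios are low, as the reference contains them too.
5. Admit new genes only after in situ hybridization shows specific staining in intact larvae. Sorted RNA carries its contaminants into any qPCR, so that is no substitute. Test several times as many candidates as the panel needs, because some will stain neighbours or give unclear patterns. Check stress-like candidates too, since they can be real markers.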